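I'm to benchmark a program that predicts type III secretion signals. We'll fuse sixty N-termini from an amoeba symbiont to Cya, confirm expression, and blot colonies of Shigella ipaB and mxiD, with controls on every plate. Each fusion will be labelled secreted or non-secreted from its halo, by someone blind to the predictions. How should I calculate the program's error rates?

Before choosing statistics, I notice that one class in my answer key is defined by seeing nothing. A test can be trustworthy when it responds and still stay silent on many real cases. Use it as a standard, and its misses get charged to whatever is being assessed.

Colony blots are such a test. For unknown reasons, an expressed fusion can lack a halo and yet be secreted in broth, even when the plate controls work. If the program picked that fusion, I'd count a false alarm. If it overlooked it, I'd reward the mistake.

So the error rates must wait until every fusion without an ipaB-only halo has been tested in liquid. I'll split exponential cultures of both strains, concentrate the supernatants about 25-fold relative to the pellets, and immunoblot for Cya. For each construct, cAMP receptor protein must stay in the pellet and IpaD must reach the ipaB supernatant.

I'll label a fusion secreted if a clear share leaves ipaB alone, compared with known positives and negatives run alongside. An empty supernatant, or a trace from a hugely expressed fusion, counts as no signal. Failed controls or release from mxiD will keep a candidate out of the calculation.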